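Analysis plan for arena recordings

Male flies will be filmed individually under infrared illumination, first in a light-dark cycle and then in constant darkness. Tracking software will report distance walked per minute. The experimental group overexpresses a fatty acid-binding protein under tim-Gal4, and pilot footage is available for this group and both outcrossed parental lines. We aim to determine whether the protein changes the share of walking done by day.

A quick comparison with the parental lines could credit this protein with an effect of merely making extra protein. Whatever the recording instrument, unrelated proteins under tim-Gal4 can alter day/night balance while sparing period and rhythm strength, and nonexpressing parents cannot show this. We will therefore film matched lacZ and luciferase expressers concurrently, with their own parental controls. Each fly's mean distances will give (day − night)/(day + night), separately for each lighting condition. We will declare specificity only if ANOVA with Tukey's test consistently distinguishes our group from both unrelated proteins and its parental controls.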